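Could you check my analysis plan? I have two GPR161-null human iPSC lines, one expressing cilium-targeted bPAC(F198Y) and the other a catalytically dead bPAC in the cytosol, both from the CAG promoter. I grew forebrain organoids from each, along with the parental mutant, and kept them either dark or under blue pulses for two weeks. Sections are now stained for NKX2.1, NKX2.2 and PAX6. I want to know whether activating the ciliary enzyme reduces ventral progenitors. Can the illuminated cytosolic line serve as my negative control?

Yes, use it as planned. A cytosolic control becomes a problem when it contains a working cyclase that is strongly expressed and lit for days. Prolonged cAMP elevation can then suppress the ventralisation caused by GPR161 loss, even without ciliary targeting. Your cytosolic protein is catalytically dead, so illuminating it makes no cAMP. Expect those organoids to stay about as ventral as the parental mutant.

Count the fraction of progenitors positive for each marker in every organoid, keeping PAX6 separate because it need not rise as the ventral markers fall. For each line, subtract the mean ventral fraction in light from that in darkness. Then subtract the control's change from the ciliary line's change, and report this construct-by-light interaction with a confidence interval, allowing for differentiation batch. The parental groups will show any effect of the light itself.

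A larger fall in the ciliary line supports the conclusion that activating a cyclase in the cilium is sufficient to reduce ventral fate, which answers the question you asked.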